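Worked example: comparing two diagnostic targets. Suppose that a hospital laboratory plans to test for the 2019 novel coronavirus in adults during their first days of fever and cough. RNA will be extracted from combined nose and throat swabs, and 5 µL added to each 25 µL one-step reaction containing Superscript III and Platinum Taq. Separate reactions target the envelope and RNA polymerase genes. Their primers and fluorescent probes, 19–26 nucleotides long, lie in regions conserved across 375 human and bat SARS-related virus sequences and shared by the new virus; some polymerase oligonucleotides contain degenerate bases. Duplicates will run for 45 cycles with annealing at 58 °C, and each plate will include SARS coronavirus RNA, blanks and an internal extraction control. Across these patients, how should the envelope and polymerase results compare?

If this testing gave you a wrong answer with every control passing, the likeliest route would be a weakly positive patient called negative because the polymerase reaction failed to confirm the envelope result. Abundant SARS RNA shows that the reagents work, and the extraction control shows recovery, but neither measures sensitivity for the new virus near the detection limit.

There is reason to expect some asymmetry. Degenerate bases divide an oligonucleotide among variants, only some of which match best, and a conserved region can still contain an isolated primer mismatch. Subgenomic transcripts can also add envelope template without adding polymerase template. These effects might delay the polymerase signal by roughly one to a few cycles. To cause widespread disagreement, however, they would have to push typical specimens below detection. Adults in their first symptomatic days are near peak upper-airway shedding, usually orders of magnitude above that limit.

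A poorly taken swab could also escape a spiked extraction control. That would lower both targets together, so it could cause an occasional missed case but would hardly alter the comparison.

You should therefore expect the two targets to agree in the great majority of patients, with closely correlated threshold cycles and the envelope usually crossing somewhat earlier. The few discordant specimens should mostly be envelope-positive and polymerase-negative, at roughly cycle 35 or later. Retest or resample those patients before calling them negative.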